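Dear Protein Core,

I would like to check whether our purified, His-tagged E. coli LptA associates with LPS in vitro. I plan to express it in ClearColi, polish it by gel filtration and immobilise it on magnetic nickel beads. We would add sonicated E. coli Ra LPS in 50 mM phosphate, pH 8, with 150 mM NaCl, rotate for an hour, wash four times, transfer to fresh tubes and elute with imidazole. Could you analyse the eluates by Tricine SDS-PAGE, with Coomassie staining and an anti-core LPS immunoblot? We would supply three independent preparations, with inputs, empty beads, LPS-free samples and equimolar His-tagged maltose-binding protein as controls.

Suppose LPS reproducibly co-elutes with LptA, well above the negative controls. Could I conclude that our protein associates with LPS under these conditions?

Thank you for setting out the controls so clearly. Pull-downs work most simply with soluble ligands, whereas Ra LPS forms aggregates that can sediment, coat plastic or cling to beads. That could imitate binding, but sonication disperses the material, magnetic collection avoids pelleting it, and transferring to fresh tubes leaves wall-bound LPS behind. Any attraction between its phosphates and the nickel surface should appear with empty beads, while tagged maltose-binding protein tests retention by the tag or an unrelated protein. Your phosphate and salt should also weaken incidental electrostatic interactions.

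Another possibility is that LptA arrives already carrying ligand from its host. ClearColi makes lipid IVA, which may copurify but lacks the core sugars your antibody recognises. It could occupy some binding sites and weaken the signal, yet it is unlikely to create a false positive. Your LPS-free samples will also reveal any antibody reaction with LptA itself or with a contaminant.

Detection seems well matched to the material, since Ra LPS has a complete core and Tricine gels resolve such small species. The inputs will show whether it transfers and is recognised, and Coomassie staining will show whether comparable amounts of the two proteins were recovered. LptA can oligomerise, and a single contact could retain an aggregate containing many LPS molecules. Band intensity therefore would not establish affinity, stoichiometry or binding within the transport groove, but your proposed conclusion requires none of those. Four washes might remove a weakly bound ligand, although that would complicate only a negative result.

If LPS reproducibly co-elutes well above those controls, you can conclude that your His-tagged LptA associates with Ra LPS under these conditions. I am confident that the remaining risk of an artefact is small, because the plausible sources of false signal are either limited by the procedure or visible in your controls. Please go ahead as planned, and send the eluates and accompanying samples for the analysis you describe.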